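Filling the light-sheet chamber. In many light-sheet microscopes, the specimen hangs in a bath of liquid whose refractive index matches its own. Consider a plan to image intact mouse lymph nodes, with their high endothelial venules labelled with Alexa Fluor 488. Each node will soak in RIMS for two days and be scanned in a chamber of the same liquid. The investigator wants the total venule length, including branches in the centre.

A chamber liquid chosen only for its optics may sacrifice brightness. RIMS owes its high index to iohexol, which reduces emission from Alexa Fluor 488 and related xanthenes. This happens whichever microscope is used, and realigning the sheet will not correct it.

Replacing some iohexol with other solutes recovers part of the signal. OPTIClear reaches an index of 1.47–1.48 with 32% iohexol, 25% 2,2′-thiodiethanol and 20% N-methylglucamine (w/v in water, brought to pH 7–8 with hydrochloric acid). Specimens need at least six hours in it at 37 °C, and it also fills the chamber.

Which liquid performs best in lymphoid tissue remains an open question. To find out, record the accessible surface of spare labelled nodes in buffer, then equilibrate some in each medium. Align the optics for each liquid, but hold power and exposure constant. Divide venule intensity by local background at the edge and centre, once equilibrated and again at two days.

Fill the chamber with OPTIClear if it yields the higher ratio under working conditions. If RIMS equals it, use RIMS.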